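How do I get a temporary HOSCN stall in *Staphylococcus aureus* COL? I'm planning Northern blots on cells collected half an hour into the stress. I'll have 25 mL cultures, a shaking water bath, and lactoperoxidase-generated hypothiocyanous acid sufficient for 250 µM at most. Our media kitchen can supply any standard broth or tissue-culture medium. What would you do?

Best answer: You have a free choice of medium and a tight limit on dose, which invites picking whatever looks least likely to soak up the reagent. Such predictions are shaky, because the liquid is both a reaction mixture and the cells' diet, and growth reflects both. Here the argument points to low-thiol RPMI, where you would see normal growth and probably blame a perfectly good stock.

Use LB. For reasons still unknown, COL is more susceptible to HOSCN there, losing one to two hours at 135–250 µM before recovering. In RPMI with iron and glutamine, your maximum scarcely affects growth.

Grow three LB cultures to an OD540 of 0.5, divide them, and add fresh, quantified, enzyme-free HOSCN at 0, 95, 135, 175 and 250 µM, equalising volumes with buffer. Track OD for four hours and pick a stall that comfortably outlasts your harvest without reducing viable counts. About 175 µM should suit you.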